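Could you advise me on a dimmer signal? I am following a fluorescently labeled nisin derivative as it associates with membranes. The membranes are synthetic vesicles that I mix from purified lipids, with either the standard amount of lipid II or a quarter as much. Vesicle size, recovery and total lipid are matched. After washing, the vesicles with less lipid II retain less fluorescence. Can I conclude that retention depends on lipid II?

Yes, if it replicates. A weaker signal misleads when cells overproduce a target-consuming enzyme, which can halve reporter output nonspecifically despite normal growth. That calls for showing a shift in half-maximal dose, preferably by accumulating the target, that drugs with other targets lack. Results with that test are mixed, so check it with known drugs if you move into cells.

You set lipid II directly in synthetic vesicles, leaving no pathway to disturb. Subtract the background from vesicles without lipid II, compare independent preparations, and report the difference with its confidence interval.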